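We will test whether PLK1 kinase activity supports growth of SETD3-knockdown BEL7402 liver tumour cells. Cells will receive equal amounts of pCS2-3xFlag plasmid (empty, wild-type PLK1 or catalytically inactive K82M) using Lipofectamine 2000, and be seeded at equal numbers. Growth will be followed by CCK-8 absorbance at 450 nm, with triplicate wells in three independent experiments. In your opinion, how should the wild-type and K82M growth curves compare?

PLK1 drives mitotic entry, spindle assembly and cytokinesis by phosphorylating its substrates. If SETD3 knockdown slows growth partly by lowering PLK1, supplying active kinase should restore some proliferation. K82M disrupts the lysine that positions ATP, so it should be unable to do this.

Could the mutant simply accumulate less? It would have to be much scarcer than wild type to explain a failed rescue. This is a standard substitution that generally preserves folding and leaves the degradation signals intact, and both proteins are overexpressed from the same vector and promoter. A modest difference in abundance is therefore unlikely to change the ranking. K82M also retains its polo-box domain, so it may compete with endogenous PLK1 for docking sites and slow division somewhat.

I expect the curves to start together and separate over roughly two to four days. Wild-type PLK1 should give the steeper rise in A450, probably a partial rescue because transfection is transient, while K82M should track the empty vector or fall somewhat below it.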